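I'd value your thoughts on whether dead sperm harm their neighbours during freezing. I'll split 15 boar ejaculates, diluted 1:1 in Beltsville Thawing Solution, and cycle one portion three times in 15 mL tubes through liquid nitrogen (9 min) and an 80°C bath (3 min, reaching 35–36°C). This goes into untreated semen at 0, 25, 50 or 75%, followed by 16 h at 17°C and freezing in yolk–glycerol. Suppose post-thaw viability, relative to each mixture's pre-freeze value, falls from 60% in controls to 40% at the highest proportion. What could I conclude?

My first question is whether the killed portion is really dead. Freeze–thaw killing relies on cells being vulnerable to ice and osmotic injury without cryoprotectant. Boar sperm fit that unusually well: their cholesterol-poor membranes suffer even on chilling, and Beltsville solution offers no meaningful freezing protection. Reaching only 35–36°C is fine, because the freezing does the killing.

Could survivors still explain the result? In the 75% mixture, even if all of them died during the final freeze, they would have to make up a third of the live cells to pull recovery from 60% to 40%. That requires roughly one in six originally live sperm to survive three cycles plus overnight storage. I would expect almost none, and a viability stain of that portion would readily confirm it. Simple dilution by dead cells cannot explain the fall either, since dividing by each mixture's pre-freeze viability cancels it.

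I also wonder what comes along with the dead cells. The added portion contains their leaked contents and freeze–thawed seminal plasma. Some liquid near the tube wall may get briefly hot, but the bulk stays at or below body temperature, so I doubt heat-altered plasma would account for losing a third of the recovery.

I would conclude that freeze-killed semen reduces the freezing survival of neighbouring live sperm, by about a third at the highest proportion. Dead sperm or their released contents are the likeliest cause. The design does not separate those two, or establish whether the harm arises during freezing or through sensitization during the 16 h hold.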